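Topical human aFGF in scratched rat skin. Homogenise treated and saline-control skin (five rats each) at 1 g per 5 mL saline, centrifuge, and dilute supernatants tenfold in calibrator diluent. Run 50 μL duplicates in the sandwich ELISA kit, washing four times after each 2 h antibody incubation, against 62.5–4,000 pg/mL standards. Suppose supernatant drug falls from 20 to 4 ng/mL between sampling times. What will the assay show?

Kits like this are generally developed on serum, plasma and culture medium, where the analyte is soluble and few cells have been broken open. Skin homogenate differs on both counts.

First, aFGF binds heparan sulfate, and saline will leave some in the pellet. That could substantially understate total skin content, but your concentrations already refer to the supernatant, so it doesn't change this prediction. Soluble tissue components could also affect antibody binding, although after tenfold dilution each well holds extract from only about 1 mg of skin. Large interference is unlikely, and a spike into control extract would confirm recovery.

Second, homogenisation releases the rat's own aFGF, which is similar enough to the human protein that the antibodies may well detect it. It would take roughly 3 to 4 ng of extractable, fully cross-reactive protein per gram of skin to reach your lowest standard, and 20 to 24 ng/g to match your later drug signal and compress the fall to threefold. Some background is plausible, but skin is a much poorer source than brain or heart, and I would not expect it to hide the decline. Your saline-treated scratched skin measures this contribution directly.

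Expect the drug to read about 2,000 pg/mL and then 400 pg/mL in the wells, both comfortably within the standards. After subtracting any measurable control background and multiplying by ten, you should recover about 20 and 4 ng/mL, a fivefold or 80% fall in saline-extractable, immunoreactive aFGF.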